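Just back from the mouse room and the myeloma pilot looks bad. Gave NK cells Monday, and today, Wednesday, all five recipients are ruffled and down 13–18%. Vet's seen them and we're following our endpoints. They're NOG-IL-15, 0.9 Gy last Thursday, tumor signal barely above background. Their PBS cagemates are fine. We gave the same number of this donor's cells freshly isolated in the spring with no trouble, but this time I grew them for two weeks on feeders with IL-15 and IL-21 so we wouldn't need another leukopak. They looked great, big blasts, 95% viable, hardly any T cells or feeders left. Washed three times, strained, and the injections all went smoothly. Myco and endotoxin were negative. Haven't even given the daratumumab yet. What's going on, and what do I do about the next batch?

This is most likely acute toxicity from NK cells still activated by expansion. Big blasts can lodge in the lungs and release cytokines, so a safe fresh dose doesn't carry over. Severity varies by donor, and irradiation worsens it.

Today, save plasma for human IFN-γ and mouse IL-6, and take lung, liver and spleen from any euthanized mice for histology and human CD45 staining. Culture leftover product, since your tests don't exclude bacteria.

For the next batch, wash the cells and rest them for the final two to four days in RPMI with 10% serum, without feeders or any cytokines, even IL-15. This can prevent the weight loss while preserving engraftment and antibody-dependent killing. CD69 should fall while viability and CD16 hold.

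Resting may not suffice for every donor, so pilot a tenth, a third and, if tolerated, the full dose in two or three mice each, lowest first, weighing daily. If that's still toxic after a four-day rest, change donor, drop irradiation or return to fresh cells. Hold daratumumab until you have a tolerated dose.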